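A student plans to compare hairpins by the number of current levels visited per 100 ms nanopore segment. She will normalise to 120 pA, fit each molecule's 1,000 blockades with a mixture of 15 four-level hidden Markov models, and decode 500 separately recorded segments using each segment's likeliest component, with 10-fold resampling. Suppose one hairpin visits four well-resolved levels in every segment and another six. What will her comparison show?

Each segment is decoded with a single component, and that component has only four levels. No decoded segment can therefore contain more than four, whatever the molecule does.

This cap might be tolerable for classifying hairpins, but here the number of levels is the measurement itself. The six-level hairpin will have levels merged or misassigned. Having 15 components does not help, because a segment cannot switch between them, and resampling only repeats the same limit.

Her comparison will show about four levels for both hairpins, hiding the real difference. She should fit models with varying numbers of states, extending beyond six, choose by held-out likelihood, and check the counts against each segment's current histogram.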